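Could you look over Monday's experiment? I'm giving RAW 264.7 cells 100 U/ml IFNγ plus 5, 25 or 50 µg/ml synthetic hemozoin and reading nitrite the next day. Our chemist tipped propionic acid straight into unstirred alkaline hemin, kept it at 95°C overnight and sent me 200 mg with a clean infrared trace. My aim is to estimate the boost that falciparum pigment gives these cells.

Postpone until you have scanning electron micrographs. That synthesis probably produced clumped nanocrystals, whose greater potency by weight could turn a roughly twofold boost into a threefold one at your top dose. Unless you see uniform 0.8–1.0 µm crystals, request another batch, acidified dropwise with stirring and annealed undisturbed at 70°C, and image that too.

Then assay the original, the validated batch and falciparum pigment together at matched heme doses. The natural material can exceed acid-precipitated hemozoin in activity, though support for this is slim, so let that plate establish which way your estimate errs.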